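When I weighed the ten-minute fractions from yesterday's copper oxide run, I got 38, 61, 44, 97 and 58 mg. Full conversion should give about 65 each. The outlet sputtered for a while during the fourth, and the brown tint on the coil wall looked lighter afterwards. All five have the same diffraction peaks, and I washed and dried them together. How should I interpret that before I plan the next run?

Most likely, copper oxide was building up on the coil wall and some broke loose during the fourth fraction. That fraction exceeds the theoretical yield, and the lighter wall points to where the extra came from. A burst of gas or vapour could have scoured it off, or a partial plug could have cleared and caused the sputtering.

The totals fit. You collected 298 of a possible 325 mg, or about 92%. The first three fractions were 52 mg short, and the fourth returned 32 mg. The first may also have been diluted by startup solvent. Conversion therefore looks good, but the individual masses cannot be read as conversions. Matching peaks support a single crystalline product, and the shared workup makes uneven drying less likely, although residual organics could inflate all five weights.

For the next run, I would keep the chemistry unchanged and do the following.

1. Strip the coil with dilute acid, rinsing with a compatible solvent and water first. Measure the copper in the washings if you can. Up to about 27 mg as oxide would fit, with the remainder lost to startup, workup or incomplete reaction. Rinse thoroughly before reuse.
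2. Degas the feeds and allow about three residence times before taking fractions, keeping the startup material and final flush for the mass balance.
3. Collect into tared vials and record the liquid mass, wall colour and any sputtering. Steady liquid output with varying solid supports deposition and release. A dip followed by a surge suggests a partial plug or trapped gas, while a persistent shortfall suggests a pump problem or leak.

If the tint returns, try segmenting with an immiscible carrier that wets the wall, or doubling both flow and coil length to increase shear at the same residence time. If sputtering occurs only when hot, lower the temperature slightly or add modest back pressure with a device that tolerates solids. If you only need powder, pool the fractions and report the overall yield.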